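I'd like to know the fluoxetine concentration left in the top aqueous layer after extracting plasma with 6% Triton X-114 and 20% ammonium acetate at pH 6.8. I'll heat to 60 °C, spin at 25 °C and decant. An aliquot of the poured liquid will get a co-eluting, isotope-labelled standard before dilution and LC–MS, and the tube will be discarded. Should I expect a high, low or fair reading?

Salt suppressing the signal is the obvious fear, but your labelled standard should correct for it.

Decanting also catches my eye, because it invites treating each fraction as one substance, and a mixed fraction overstates its named component. An antibody blot for DNA:RNA hybrids reads high in that way when it also picks up double-stranded RNA. At your salt level, a second aqueous layer stays beneath the surfactant, and anyone measuring or diluting that extract must first remove it by microsyringe.

You, however, are throwing that part away. Your answer is a concentration in the top layer, and the volume left behind never enters the calculation. Expect a fair reading. Decant as planned, add the standard to your aliquot, and report the result as the upper layer's concentration.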